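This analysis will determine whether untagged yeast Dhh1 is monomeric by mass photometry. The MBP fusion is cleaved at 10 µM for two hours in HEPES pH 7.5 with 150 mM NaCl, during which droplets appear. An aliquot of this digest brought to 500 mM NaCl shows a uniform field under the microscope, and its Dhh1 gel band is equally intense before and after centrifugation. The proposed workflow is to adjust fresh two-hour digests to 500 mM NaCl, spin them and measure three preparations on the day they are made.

The Dhh1 band is undiminished after spinning in 500 mM NaCl, which shows that salt keeps this protein in solution. Clarification loses protein when condensates resist salt, as those of Edc3 and Pat1 do, and such cases call for early arginine. Here, salt clears the droplets and gives full recovery, so no arginine screen is needed.

We will raise the salt and spin as proposed, dilute immediately before acquisition, and use buffer-matched blanks and calibrants. We will compare each preparation's main peak with the expected monomer mass and report any larger species.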